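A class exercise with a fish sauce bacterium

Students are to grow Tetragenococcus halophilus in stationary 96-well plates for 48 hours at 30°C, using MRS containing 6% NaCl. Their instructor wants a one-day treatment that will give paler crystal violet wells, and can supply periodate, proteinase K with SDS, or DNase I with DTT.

Colour arises when material survives washing and binds dye, so attacking a polymer need not make a well paler. Here, periodate and the protease preparation both intensify staining, which by itself signifies neither additional biofilm nor absence of their targets. The DNase I preparation weakens it.

Deliver 10 µl of DNase I stock, at 1 mg/ml in 0.1 M Tris containing 1 mM DTT, into each treatment well. Give controls the identical enzyme-free buffer, since Tris alone overlooks DTT. Stain 24 hours later, and have the class record the difference as reduced staining.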